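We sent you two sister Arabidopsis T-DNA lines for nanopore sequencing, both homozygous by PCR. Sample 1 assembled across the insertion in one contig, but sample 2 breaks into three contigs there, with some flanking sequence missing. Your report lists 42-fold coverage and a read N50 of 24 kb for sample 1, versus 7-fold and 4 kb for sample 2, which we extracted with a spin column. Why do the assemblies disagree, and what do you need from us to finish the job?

The disagreement most likely reflects sample 2's data rather than a real difference between the lines. Sevenfold coverage leaves gaps, and 4 kb reads rarely span a T-DNA insertion, which often contains repeated copies. Spin columns shear DNA, which fits those short reads. The missing flank isn't evidence of a deletion at this stage.

To finish, we need the following:

1. Please send a new extraction of sample 2, ideally made the same way as sample 1. Otherwise, use gentle CTAB or a high molecular weight kit on about 1 g of young leaves, after a day or two in darkness to reduce starch. Use wide-bore tips and don't vortex.
2. Aim for 2 to 3 µg by Qubit, mostly above 30 kb, with A260/280 near 1.8 and A260/230 of 2.0 to 2.2. Ship it chilled, with a gel image or fragment trace.
3. Include the vector name or map, your genotyping primers and how the plants are related.

We would aim for at least 30-fold coverage and look for reads linking the insertion to both flanks. We'd also check each sample's depth over several hundred kilobases either side, since a duplication longer than the reads can hide in a clean contig. Meanwhile, mapping the existing reads to sample 1's assembly may confirm shared junctions.

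If you only need to know that the insertion site matches, Sanger sequencing both junction PCR products will do. Comparing internal or flanking structure needs the longer reads. Sister lines with identical PCR bands can still differ by a large rearrangement beside the insertion, so sample 1 can't stand in for sample 2.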